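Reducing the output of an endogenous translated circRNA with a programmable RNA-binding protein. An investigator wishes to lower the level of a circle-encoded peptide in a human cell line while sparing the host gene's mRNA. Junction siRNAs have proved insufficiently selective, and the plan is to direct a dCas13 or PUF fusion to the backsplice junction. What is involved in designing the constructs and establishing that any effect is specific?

I would start with dCas13, since its guide can cover both sides of the junction and is cheap to change. A standard PUF reads only eight bases, too few for transcriptome-wide specificity. The main difficulty is that each half of the junction also occurs in the host mRNA, so selectivity must be measured.

1. Confirm the target. Sequence the junction, check RNase R resistance, and establish a peptide assay using a specific antibody or targeted mass spectrometry. Measure peptide turnover to choose the sampling time.

2. Build a cytoplasmic effector. Use dPspCas13b with a nuclear export signal, which limits interference with host splicing. Compare it alone and fused through a flexible linker to the SMG6 PIN endonuclease domain. Binding alone may impede translation if the junction lies near the start codon or IRES, but an effector is the better bet. Also try CNOT7 and DCP1A fusions, since both can strongly repress MS2-tagged reporter circles despite the missing tail and cap. Whether they work from one site on an endogenous circle is uncertain, and stray binding could silence the host mRNA.

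3. Tile five to eight guides. Use spacers of about 30 nucleotides, shifting the junction a few bases either side of centre, and exclude those with extensive matches to the host or other transcripts. Keep expression modest, ideally with inducible lentivirus.

4. Screen at 48 to 96 hours. Measure the circle with divergent primers, host mRNA with primers outside the circularised exons, and both proteins, since output can fall without RNA loss. A reasonable goal is at least 70% peptide loss with host output within 20% of control.

5. Establish specificity. Require two effective guides, and include a nontargeting guide, an inactive PIN fusion and half-junction guides with the other half scrambled. Inactive CNOT7 still represses, so use dCas13 alone as that fusion's control. Confirm any circle loss by northern blot and survey off-targets by RNA-seq. Rescue any phenotype with a guide-resistant circle, using a start-codon mutant to distinguish peptide from RNA function.

I would test active RfxCas13d alongside, as it is better established for circle knockdown, although collateral cleavage needs checking. An extended 16-repeat PUF suits cases where a single compact protein matters. If junction targeting fails, delete a flanking intronic repeat that drives backsplicing and verify that host splicing is preserved.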